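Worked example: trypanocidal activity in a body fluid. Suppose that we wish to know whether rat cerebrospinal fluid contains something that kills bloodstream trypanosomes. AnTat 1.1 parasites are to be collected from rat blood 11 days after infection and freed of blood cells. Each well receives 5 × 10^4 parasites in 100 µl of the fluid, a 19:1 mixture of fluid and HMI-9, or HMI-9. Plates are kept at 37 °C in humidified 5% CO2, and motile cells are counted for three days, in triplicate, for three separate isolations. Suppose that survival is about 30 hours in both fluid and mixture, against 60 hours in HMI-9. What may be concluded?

The argument for a killing factor rests on the mixture: if adding medium fails to rescue the parasites, starvation seems to be excluded. That works only if the mixture supplies enough to support them. At 19:1, each well contains just 5 µl of HMI-9, so its contribution of serum, purine and cysteine is one twentieth of normal. Serum falls to roughly 0.5 to 1%, and cerebrospinal fluid, being very low in protein and lipoprotein, does little to replace it. Bloodstream trypanosomes depend on these supplies, and the fluid also has only about 3 to 4 mM glucose, against about 25 mM in the medium. A shortfall of this size could readily halve survival. A twofold dilution of such a rich medium would be much less worrying, but here both test conditions are nearly the same poor medium, and similar survival is expected with or without a toxic component.

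You might also wonder why the controls last only 60 hours. Pleomorphic AnTat 1.1 taken from an established infection may include many short-lived stumpy forms, and 5 × 10^5 cells per ml is already near the density that promotes further differentiation. This limits the assay's window, but all wells share the same inoculum, so it does not by itself explain the difference.

You may conclude that the parasites survive about half as long in the fluid as in HMI-9, and that 5% medium does not rescue them. You cannot conclude that the fluid contains something trypanocidal, and inadequate nutrition is the likelier explanation. To distinguish the two, compare real with artificial cerebrospinal fluid, matched for glucose and pH, each mixed 1:1 with HMI-9 or supplemented to full medium strength. Earlier death in the real fluid, while the artificial control supports survival, would indicate a harmful component. Equal survival near the HMI-9 value would point to deprivation.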